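Anyone imaging calcium in neurons expects a squirt of buffer to be a harmless blank. Sensitized neurons, however, respond to the fluid's movement. A cutoff calculated from those responses climbs so high that real drug responders are missed. Any pass mark inherits the activity of the control that sets it.

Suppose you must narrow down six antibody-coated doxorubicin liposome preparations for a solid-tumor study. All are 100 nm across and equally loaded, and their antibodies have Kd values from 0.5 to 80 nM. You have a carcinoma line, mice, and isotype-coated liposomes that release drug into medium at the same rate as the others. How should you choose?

The tempting test, better killing than isotype, uses a control that can act by itself and so obscure a real advantage.

| Neurons | Liposomes |
|---|---|
| Buffer addition | Isotype preparation |
| Mechanical response | Untargeted killing |
| Missed responder | Discarded moderate binder |

Among antibody-drug conjugates, that discarded binder can be the best in vivo, having probably engaged too little target before background killing began. For liposomes this is only a suspicion, since multiple antibodies strengthen attachment.

Check it by advancing preparations that bind specifically and internalize, keeping a spread of affinities even if some tie with isotype. Compare these in xenografts, alongside isotype, at doses falling threefold. Measure blood levels from the first hours until the liposomes have cleared, and choose a tolerated preparation that restrains regrowth for six to seven weeks at low dose.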